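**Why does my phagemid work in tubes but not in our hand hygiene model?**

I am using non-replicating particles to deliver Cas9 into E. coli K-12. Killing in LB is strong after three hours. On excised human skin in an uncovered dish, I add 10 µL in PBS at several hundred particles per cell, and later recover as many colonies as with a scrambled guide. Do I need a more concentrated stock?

Check moisture first. Your drop probably dries within 15 minutes or so, while killing takes three hours in LB. Dried cells may receive the DNA yet fail to make Cas9, however concentrated your stock is.

Put the same dose into around 40 µL of water-based hydrogel that harms neither particles nor cells. Spread it over the inoculum and confirm that it stays wet for at least three hours. This is an extrapolation for E. coli phagemids, so compare targeting and scrambled guides within gel and within PBS.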